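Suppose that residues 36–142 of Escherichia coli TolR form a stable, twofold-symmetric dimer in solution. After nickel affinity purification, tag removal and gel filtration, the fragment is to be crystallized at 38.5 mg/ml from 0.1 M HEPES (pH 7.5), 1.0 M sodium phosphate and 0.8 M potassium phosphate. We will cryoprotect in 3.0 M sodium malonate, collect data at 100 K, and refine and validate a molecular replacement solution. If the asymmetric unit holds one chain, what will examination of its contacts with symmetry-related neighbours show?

Let's draw our one chain and ask where its partner could be. The asymmetric unit is only the unique part of the crystal, so it can hold half a molecule. If a symmetric dimer sits with its own twofold axis on a crystallographic twofold, we build one chain and symmetry supplies the other. That operation has to be a pure rotation, since a screw axis would generate an endless array.

Could the conditions pull the dimer apart? With 107 residues, our chain is roughly 12 kDa, so 38.5 mg/ml is about 3 mM. That concentration favours association, the pH is mild, and phosphate and malonate are salting-out agents that generally stabilize folded proteins and buried hydrophobic surfaces. We would need an interface held together mostly by salt-sensitive charge pairs to expect dissociation, and nothing here suggests one.

We might also wonder whether crowding could make neighbours exchange terminal strands, giving us an interface absent from solution. That can happen, but here packing would have to pay for rearranging a dimer that is already stable, when it could simply incorporate that dimer intact. Intact incorporation is much likelier. Even if we see exchanged strands, that alone would not indicate an artefact, because they can be part of the solution dimer. We would just follow the connecting density in an omit map to assign them to the right chain.

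So when we generate the symmetry mates, we should find one neighbour, related by a crystallographic twofold, whose interface stands out from the rest. As a rough guide, it should bury a thousand or more square ångströms per chain, with complementary hydrophobic packing and hydrogen bonds, probably including strand pairing across the subunits. The other neighbours should make smaller lattice contacts, typically a few hundred square ångströms each. Our chain and that twofold mate are the solution dimer, and we would report the pair as the biological assembly.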